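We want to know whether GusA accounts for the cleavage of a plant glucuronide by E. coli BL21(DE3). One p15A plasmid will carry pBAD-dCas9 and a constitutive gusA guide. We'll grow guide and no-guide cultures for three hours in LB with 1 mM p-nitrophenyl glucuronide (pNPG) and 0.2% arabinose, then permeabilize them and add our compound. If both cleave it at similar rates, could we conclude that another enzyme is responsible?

Your only reference is a culture that also gets a substantial treatment. If that treatment lowers the quantity you hope to lower, both samples can agree because both are suppressed. RNA interference screens meet this when a supposedly neutral control RNA dims the reporter, possibly by matching a host gene. Other RNAs that dim it equally then seem to do nothing.

Here the shared treatment is arabinose. At 0.2%, it keeps GusA activity low despite glucuronide induction, probably through catabolite repression. Your guide would have little left to remove, and you could dismiss the very enzyme that normally does the job.

Make arabinose-free growth your default. This construct happens to leak enough dCas9 for the best guides to give about 100-fold knockdown. Dilute overnight cultures 1:50 into selective LB with 1 mM pNPG and no added sugar, grow for three hours at 37°C, and wash before permeabilizing. Assay with pNPG first: the no-guide strain should be roughly 100 times as active as when grown without glucuronide, and your guide should remove most of that rise. Then compare cleavage of your plant compound in those same preparations.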